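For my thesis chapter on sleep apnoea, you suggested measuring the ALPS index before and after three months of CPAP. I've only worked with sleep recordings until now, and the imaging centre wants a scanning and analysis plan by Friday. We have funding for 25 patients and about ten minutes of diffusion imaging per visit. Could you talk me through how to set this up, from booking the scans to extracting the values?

I would scan each patient just before CPAP and at three months, using the same scanner and protocol, with change in ALPS as the primary outcome.

1. Confirm ethics approval and book 50 slots of about 30 minutes, plus a pilot. Match each patient's time of day, and ask them to stay awake during scanning.
2. Request 3 T diffusion imaging with 2 mm isotropic voxels, b = 1000 s/mm², about 60 directions and six b = 0 volumes, plus reversed phase encoding b = 0 images. With multiband 2, this should fit within ten minutes. Add T1 and FLAIR if time allows.
3. Ask for axial slices aligned to the AC-PC line and consistent head positioning, because tilt changes the index.
4. Record baseline apnoea-hypopnoea index, oxygen desaturation, weight, blood pressure and CPAP usage. Define adherence beforehand, usually four hours on 70% of nights.
5. Convert the DICOMs with dcm2niix, denoise with MRtrix, and run FSL's topup, eddy and dtifit, saving the tensor.
6. Register both visits to a midpoint image for that patient, then to the JHU FA template, reorienting the tensors with vecreg.
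7. Place 5 mm diameter spheres in the projection and association fibres beside the lateral ventricle body on each side, using the same spheres for both visits. Left-right crossing fibres inflate the index, so avoid midpoint voxels where the middle tensor eigenvalue divided by the smallest (L2/L3) exceeds about 1.8. This cutoff is empirical and can remove real signal, so check it on the pilot and also report results without it. Check overlays blind to visit.
8. Extract the diffusivities with fslmeants. Divide mean(Dxx projection, Dxx association) by mean(Dyy projection, Dzz association), then average hemispheres. Values are typically around 1.2 to 1.8.
9. Report the paired change with its confidence interval, and test its relationship with CPAP hours as a secondary analysis.

With 20 completers, you have 80% power for a change of about 0.66 standard deviations of the paired differences. If possible, rescan five people within a week to estimate measurement noise. An untreated waiting list group would strengthen any causal claim.

Ask the centre now for an analyst to run the pilot with you. In the thesis, describe ALPS as an indirect marker, since it also reflects white matter structure.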